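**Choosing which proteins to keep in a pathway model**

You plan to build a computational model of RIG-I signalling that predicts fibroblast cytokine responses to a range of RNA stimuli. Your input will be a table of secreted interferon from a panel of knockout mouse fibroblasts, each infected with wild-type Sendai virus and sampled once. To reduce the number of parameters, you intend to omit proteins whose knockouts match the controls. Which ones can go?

**How the values arise.** Each entry records one output accumulated by one cell type after one kind of infection. A protein can leave that value untouched while contributing to other responses. TRAF6 does exactly this in mouse embryonic fibroblasts. Its knockout gives normal interferon with wild-type Sendai, impaired IL-6 with the same virus, and partly reduced interferon with several other RIG-I stimuli. A model pruned by your rule would get those responses wrong. Whether other proteins in the panel behave this way has to be checked.

**What to do before pruning.**

1. Give priority to obtaining more stimulus columns. For every proposed omission, compare knockout and control using wild-type Sendai and an established strain defective in C, or alternatively V. Infection at a multiplicity of 10 with ELISA at 24 hours works. Include Newcastle disease virus or transfected in vitro-transcribed double-stranded RNA. Keep the values quantitative so that partial losses survive.
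2. Record IFNα, IFNβ and IL-6 as distinct outputs. Where IL-6 is lower, assess NF-κB by DNA binding or IκBα transcripts.
3. Obtain IRF7 data as well as IRF3 data, since IRF3 dimerises normally in TRAF6-deficient cells. Express the initially scarce IRF7 equally in both genotypes and blot for phosphorylation. If you use IFNα transcripts other than α4 as a proxy, follow them from early on and retain the protein assay. With Newcastle disease virus, they begin lower without TRAF6, but the difference reverses by 24 hours although secreted IFNα is still reduced.
4. Test each defect for rescue by restoring the protein under the revealing stimulus.

**What to encode.** Do not build in masking by the C or V antagonists as a known mechanism, because the reason for the strain difference is undetermined. Link proteins with rescuable defects to the responses they affect. Retain as uncertain those with only the original measurement, and omit only those whose knockouts are normal across stimuli, readouts and times.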